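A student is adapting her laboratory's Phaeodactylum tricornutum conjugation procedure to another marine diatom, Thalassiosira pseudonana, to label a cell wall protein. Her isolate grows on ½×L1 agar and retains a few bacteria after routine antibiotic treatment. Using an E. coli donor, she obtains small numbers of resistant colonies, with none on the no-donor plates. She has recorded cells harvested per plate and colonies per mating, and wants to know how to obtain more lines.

**1. Most people would first scrape more plates and run more matings. What might that overlook?**

It overlooks the medium that the recipients grew on. In Phaeodactylum, prior growth on ½×L1 agar with 5% LB approximately doubles the harvest and also doubles the exconjugants from a fixed number of cells. Pooling plain plates cannot supply the second gain. Both occur with low numbers of resident bacteria, so hers should not deter her from trying it.

**2. How should she find out whether her species benefits?**

She should prepare the supplemented agar by autoclaving 10 g agar in 450 mL water and adding 500 mL sterile L1 and 50 mL LB at 50°C. She then spreads equal inocula on replicate plates with and without LB.

Taking Phaeodactylum conditions as a starting point, she grows them for four illuminated days at 18°C, inspects for bacterial overgrowth, and counts each harvest. Crucially, she brings both to the same density, 5 × 10⁸ cells/mL.

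Her donor should carry an episome with adjacent CEN6 and ARSH4. She concentrates 50 mL at OD600 0.8–1.0 into 600 µL SOC and mixes 200 µL with 200 µL of each diatom suspension. All matings go on the supplemented agar for 90 minutes in the dark at 30°C, followed by two days under growth conditions. She then selects on ½×L1 with an antibiotic and dose suited to her marker and species, allowing 7–10 days initially.

Her controls are a mating without donor and a vector without the maintenance region. Finally, she passages colonies, confirms that no donors grow on LB at 37°C, and recovers episomes by transforming extracted DNA into E. coli.

**3. How should she interpret the counts?**

Cells per plate measure growth, while colonies at matched input measure conjugation yield. She should adopt LB if it improves either without harming the other. The evidence covers only one Phaeodactylum strain, so she cannot assume a doubling here. If bacteria overrun the lawns, she should reduce them and compare again.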